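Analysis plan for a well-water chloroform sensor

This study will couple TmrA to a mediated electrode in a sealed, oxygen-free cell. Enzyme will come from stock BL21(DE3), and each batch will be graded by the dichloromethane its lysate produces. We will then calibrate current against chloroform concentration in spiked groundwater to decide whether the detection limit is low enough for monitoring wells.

The proposed host, BL21(DE3), can supply little TmrA activity, which could make a workable sensor appear insensitive. We will instead express TmrA from pTrcHisA in DH5α, expecting several times more product from its lysate.

The cells will receive hydroxocobalamin and also carry the uptake plasmid pRSFDuet-BtuCEDFB. Although designed for T7 polymerase, which DH5α lacks, it raises TmrA's cobalt loading and activity about twofold.

Batches will be induced under nitrogen, handled anoxically and graded at equal cell mass. We will calculate the detection limit and judge feasibility using electrodes made from this material.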